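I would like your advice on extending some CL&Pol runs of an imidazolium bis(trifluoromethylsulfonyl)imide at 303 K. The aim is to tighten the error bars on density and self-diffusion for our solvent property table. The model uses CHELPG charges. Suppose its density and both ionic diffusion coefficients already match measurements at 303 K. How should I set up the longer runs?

Your present parameters will do. CHELPG does cause trouble in polarizable phosphonium tetracyanoborates at 298 K, where anions tend to clump and diffusion is several times too slow. Those liquids need atomic dipole moment corrected Hirshfeld (ADCH) anion charges and Lennard-Jones well-depth scaling confined to cation–anion pairs.

Your liquid, though, matches experiment for the very properties you want, at your working temperature. That is direct validation, and it leaves no reason to swap charges. Keep CHELPG and your current scaling, lengthen the trajectories, and take the error bars from independent replicas.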